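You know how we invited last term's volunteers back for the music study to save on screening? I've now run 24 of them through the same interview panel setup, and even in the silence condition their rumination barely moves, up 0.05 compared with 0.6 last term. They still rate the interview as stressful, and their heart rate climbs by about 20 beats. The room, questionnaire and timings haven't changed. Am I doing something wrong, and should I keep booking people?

Your technique is probably fine, but pause booking returners. A repeated interview can still raise stress and heart rate while producing almost no rise in rumination, leaving the music little to reduce. Familiarity may be why, and a term's gap may not undo it.

First compare their baselines with last term's, since anticipatory rumination could hide a rise, and check their own earlier scores, in case mainly low ruminators came back. Rumination can also fall between an early baseline and the interview, so add a rating immediately beforehand and check a few returners against both baselines.

Then run 10 to 12 newcomers in silence. A rise near 0.6 points to repeat exposure, so recruit fresh volunteers, test each once and report the 24 separately. If newcomers are flat too, check whether the panel has become friendlier or people are using phones during recovery.

If you must use returners, pilot an unfamiliar evaluated task with a new panel, judging it on rumination itself.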